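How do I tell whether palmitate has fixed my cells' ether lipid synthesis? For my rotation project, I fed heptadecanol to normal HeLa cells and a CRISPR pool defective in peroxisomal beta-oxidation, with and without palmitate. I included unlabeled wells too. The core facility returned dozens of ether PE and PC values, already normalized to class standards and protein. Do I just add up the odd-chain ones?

Keep PE and PC apart. Palmitate can almost fully restore the mutant's ether PE labeling while leaving its PC unchanged, and it markedly reduces ether PC labeling in normal cells. Summing blunts the recovery and lowers your reference.

Calculate labeled minus unlabeled PE(O-39:7) for each condition. A rise in the mutant with palmitate indicates rescue. Compare the level reached with both untreated and supplemented normal cells. Show PC(O-37:4), corrected likewise, as a secondary result. This pattern rests on limited HeLa evidence, so check both classes in your pool.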